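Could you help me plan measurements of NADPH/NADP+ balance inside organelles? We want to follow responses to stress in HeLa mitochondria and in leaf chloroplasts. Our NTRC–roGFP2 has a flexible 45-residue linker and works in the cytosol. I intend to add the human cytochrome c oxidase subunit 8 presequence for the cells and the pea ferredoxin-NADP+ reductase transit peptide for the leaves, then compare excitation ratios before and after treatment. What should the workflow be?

A quick result from that design would label a cytosolic signal as mitochondrial. With the 45-residue linker, the sensor stays visible in the HeLa cytosol even when it carries the presequence. Bench experience is that it also fails to accumulate in chloroplasts. Import is probably what fails, though linker sequence could matter instead of length, and poor expression or degradation could account for the leaves.

The fix is the 30-residue version, which reaches both organelles with the peptides you chose and responds essentially the same to NADPH in vitro.

1. Rebuild both constructs. Put the targeting peptide first, followed by the reductase with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2. This is the change that matters most, as no later correction can recover a signal from a compartment the sensor never occupied.

2. Check the address. Compare the sensor image with a mitochondrial dye in cells and with chlorophyll fluorescence in leaves. When you need to demonstrate that it lies inside the organelle, use protease protection.

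3. Prepare an inactive partner for each construct. Keep the linker and convert the four active-site cysteines of the reductase to serines. This protein still responds to dithiothreitol and peroxide, so neither response establishes NADPH sensing.

4. Challenge the purified active and inactive proteins with 500 μM NADPH. Collect the dimer for this, because the monomer gives no response.

5. Establish the range in each organelle. Measure the 405/488 nm excitation ratio after complete reduction with dithiothreitol and complete oxidation with peroxide.

6. Pair stressed samples with untreated ones imaged at the same times. Mitochondrial readings can creep toward oxidation during a few hours in buffer, so a simple before-and-after comparison could mistake waiting for stress.

Keep your current plasmid for cytosolic measurements, and move all the organelle work to the 30-residue linker.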